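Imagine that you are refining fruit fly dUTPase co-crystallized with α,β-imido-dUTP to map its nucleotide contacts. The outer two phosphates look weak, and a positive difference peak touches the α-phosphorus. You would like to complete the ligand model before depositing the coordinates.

Most people would first add dUMP from an existing product structure. Keep it if superposition places an oxygen in the peak. If it doesn't, hold off on pentacovalent phosphorus. In Mason-Pfizer monkey virus dUTPase with this analogue, ordinary dUMP misses such a peak, yet dUMP from fully aged co-crystals fills it. Although unconfirmed in the fly enzyme, that makes ageing your next step. Store identically grown crystals until leaving-group density vanishes (over 4 days for the viral protein), then test their product pose in a mixture with substrate.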